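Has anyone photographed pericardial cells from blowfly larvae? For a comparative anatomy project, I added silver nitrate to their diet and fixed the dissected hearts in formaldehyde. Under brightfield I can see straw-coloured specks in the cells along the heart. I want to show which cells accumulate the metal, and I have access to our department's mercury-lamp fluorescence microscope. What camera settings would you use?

Expose a spare preparation to UV before adjusting the camera: try 10 seconds through the DAPI cube, then inspect it in brightfield. Pale silver inclusions are easily overlooked, and in fixed Drosophila garland cells this treatment turns them permanently brown. That may not carry over to blowflies, so check that your specks darken and that silver-free tissue stays clear. If so, extend the exposure until darkening stops, and give that same dose to every field, including apparently empty ones. Then photograph with constant settings chosen on exposed tissue.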